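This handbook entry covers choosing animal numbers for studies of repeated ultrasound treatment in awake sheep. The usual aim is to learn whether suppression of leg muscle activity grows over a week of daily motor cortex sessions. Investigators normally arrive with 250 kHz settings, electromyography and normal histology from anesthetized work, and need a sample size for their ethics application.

Establish each sheep's tolerated intensity in an awake pilot before fixing the sample size.

1. Sonicate for about ten seconds, because settings that were harmless under anesthesia may disturb most awake sheep.
2. After head shaking or sudden movement, reduce and retest until the animal is undisturbed, since movement corrupts recordings. Provisionally expect a third of the original intensity, around 5 W/cm² in situ pulse-average.
3. Calculate numbers from the suppression and variability measured at those doses, because effects are only several percent and evidence is too thin to assume that doses are equivalent.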